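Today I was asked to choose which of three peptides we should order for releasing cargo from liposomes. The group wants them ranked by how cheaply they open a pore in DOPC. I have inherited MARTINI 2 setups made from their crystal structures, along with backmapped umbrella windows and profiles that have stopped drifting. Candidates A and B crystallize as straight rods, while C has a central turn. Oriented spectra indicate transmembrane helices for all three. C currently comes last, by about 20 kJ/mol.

Before dropping C, I need to read its secondary structure assignment. If the turn was copied, C alone lacks helical dihedral restraints in its middle. It could have doubled over on entering the defect, and such U shapes support a pore poorly. The penalty can reach tens of kJ/mol, enough to reorder my list. Steady profiles cannot reassure me, because straightening may take microseconds.

If I find that hinge, I will make every residue helical and rebuild from peptides adsorbed on one leaflet. My coordinate is the smoothed fraction of slices in a transmembrane cylinder holding water or phosphates. I will pull it to 0.7, wait 5 µs for lining, then move to 1 in increments of 0.1 lasting 500 ns each. Every window gets another 500 ns before backmapping and 50 ns afterwards, of which I will analyse the last 40. I want three replicas before ranking.

This has not worked uniformly across labs, and a lower number proves nothing by itself. I will tally folded and spanning copies at both resolutions and keep the old profile as a sensitivity test.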